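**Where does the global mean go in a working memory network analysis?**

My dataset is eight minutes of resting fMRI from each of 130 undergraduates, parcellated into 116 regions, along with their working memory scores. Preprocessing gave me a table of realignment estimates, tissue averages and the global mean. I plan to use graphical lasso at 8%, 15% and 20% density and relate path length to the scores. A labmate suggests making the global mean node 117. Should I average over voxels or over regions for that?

**Accepted answer**

Neither average will help as a node. All three densities lie in the band, about 5–25%, where these graphs depend on head motion, and an added node leaves that relationship essentially as it was. What reduces it is subtracting the global contribution before estimation. Possibly the penalty shrinks away the added node's edges, whereas ordinary regression has no shrinkage, but that explanation is unproven.

1. Clean out drift, white matter and cerebrospinal fluid signals, the six realignment parameters, their previous values, and the squares of both.
2. Fit region = a + b·global + residual, and send the 116 residuals to graphical lasso. Also run without this step, which can distort differences between people.
3. Adjust each student's penalty to match densities across 2–50%.
4. At each density, correlate your metric with mean framewise displacement. Compare pipelines with a paired bootstrap over students, as this advice has had little replication.
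5. Fit metric ~ memory score + mean displacement + mean pairwise correlation. If memory tracks movement, this can remove some true effect too.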